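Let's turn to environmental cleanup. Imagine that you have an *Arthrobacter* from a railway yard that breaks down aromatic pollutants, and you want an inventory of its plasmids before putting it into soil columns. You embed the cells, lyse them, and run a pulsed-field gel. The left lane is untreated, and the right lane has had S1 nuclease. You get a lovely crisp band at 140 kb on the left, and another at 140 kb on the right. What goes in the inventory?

What catches a plasmid biologist's eye is that the left lane already has a band exactly where the right one does. If S1 had released a second molecule of that size, how would you know? A big circle can sit in the well untreated, get opened by the enzyme, and land right on top of a linear plasmid. So all you have shown is at least one.

To go further, you have to ask whose DNA is in the band. Sequence the strain, chase every leftover contig, and check possible circles by sequencing an outward PCR product. Make a probe that recognizes each replicon and no other. Then blot both lanes, and please keep the wells on the gel! A trapped circle lights up the well on the left and the band on the right. Its linear companion lights up both bands.

Be careful, though, because some circles light up both bands too. Before you say "linear," cut once, a long way from the proposed ends. Cut a rubber band and you have one full-length piece. Cut a string and you have two shorter ones, although your probe may see just one.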